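A detection reaction receives everything in the sample, and some of it may work against you.

Library makers see this with USER II, an enzyme mix that snips open hairpin adapters on DNA. Put it directly into a heat-inactivated ligation and most of the product stays shut. An unknown leftover is probably responsible, and cleanup into fresh buffer gets it working.

Marine chemists see it when they combine seawater extracts from two different cartridges before a dye test. Negatively charged surfactants from one obscure positively charged ones from the other, probably by binding them. The chemistries differ, but both targets are present and underdetected because of their company.

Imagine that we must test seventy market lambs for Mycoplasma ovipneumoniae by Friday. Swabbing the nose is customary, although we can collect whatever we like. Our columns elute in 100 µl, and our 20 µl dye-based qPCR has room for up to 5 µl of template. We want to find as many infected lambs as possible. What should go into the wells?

That spare room invites us to add more of a complex mixture, and so more of any interfering ingredient. Filling it with nasal extract would be our version of combining the seawater extracts, with the polymerase hindered as USER II was. We could lose the very positives we hoped to gain.

Nor can we rely on cleanup, since nasal extracts can remain strongly inhibitory after a column. At 1:10 they can give several times more positives, though most carriers may still be missed. So collect from the nasopharynx, which offers more target, less background DNA and less inhibition. Then test each extract neat and diluted tenfold, counting either well that shows the correct melt peak.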